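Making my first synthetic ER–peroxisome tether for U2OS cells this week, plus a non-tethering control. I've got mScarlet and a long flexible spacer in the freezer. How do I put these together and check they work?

I'd fuse, from the N terminus, the first 42 residues of human PEX3, mScarlet, your spacer and the cytochrome b5 ER tail anchor. This leaves the middle cytosolic. For the control, replace the ER anchor with a stop codon.

Sequence both, transfect about 100 to 250 ng per 35 mm dish, topped up with empty vector, and image at 24 hours with ER and peroxisome markers. Some tethers seem to aggregate when a long linker loses one anchor. Yours may not, but check that the control stays on peroxisomes, and if it clumps, try ending it after mScarlet.

A working tether should increase ER wrapping around peroxisomes and reduce their movement. Compare dim cells of matched brightness, since overexpression distorts both organelles. Overlap alone is weak evidence because most peroxisomes already touch the ER, so confirm by electron microscopy if possible.

If targeting fails, try an N-terminal cytochrome P450 2C1 ER anchor with the C-terminal PEX26 tail.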